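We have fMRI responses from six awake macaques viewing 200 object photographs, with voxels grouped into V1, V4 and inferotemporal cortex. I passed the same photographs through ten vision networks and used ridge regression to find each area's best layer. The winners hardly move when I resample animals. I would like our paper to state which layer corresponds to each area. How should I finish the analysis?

Resampling animals cannot show whether those winners depend on regression, which can ignore features the cortex lacks. Assign layers again with representational similarity analysis, where those features count: compute one minus Pearson correlation between patterns for every photograph pair, and choose the layer whose dissimilarities best rank-correlate with the area's. Across network-area pairs, correlate relative depths between metrics, then between halves of your animals within each metric. If each metric agrees with itself far better than with the other, more monkeys are unlikely to help. Publish what both support, which may be only the areas' order.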